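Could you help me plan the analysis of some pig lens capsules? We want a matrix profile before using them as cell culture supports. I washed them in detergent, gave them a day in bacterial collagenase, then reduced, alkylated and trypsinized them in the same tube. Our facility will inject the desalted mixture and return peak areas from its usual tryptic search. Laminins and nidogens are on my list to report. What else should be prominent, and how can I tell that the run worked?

Add collagen IV, and expect it near the top. It is easy to write it off after collagenase, but your tube still holds its resistant NC1 domains, the likely source of strong tryptic signals.

Before desalting, spin the digest and check microscopically that nothing insoluble remains. Keep the usual search, express each chain as a percentage of matrix peak area, and total the collagen IV chains. Look for about twice as much α1 as α2. Retinal vessels give around a sixth of their matrix signal as collagen IV, but capsules may differ, so establish your own range with replicates.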